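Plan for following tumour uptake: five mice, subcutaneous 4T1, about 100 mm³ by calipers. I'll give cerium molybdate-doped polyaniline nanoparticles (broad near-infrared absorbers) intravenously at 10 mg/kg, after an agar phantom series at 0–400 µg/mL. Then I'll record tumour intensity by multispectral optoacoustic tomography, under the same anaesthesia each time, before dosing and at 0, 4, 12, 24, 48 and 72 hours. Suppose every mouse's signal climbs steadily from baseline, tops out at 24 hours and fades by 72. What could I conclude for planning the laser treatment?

Optoacoustic intensity reflects absorbed light converted to heat, so the question is whether anything besides particle delivery could create this time course.

The particles' surroundings can change their absorption. Hot agar may aggregate them, while a neutral injection buffer and blood can partly deprotonate polyaniline. Serum proteins coat them, and tumour acidity and thiols may strengthen near-infrared absorption by protonating the polymer or reducing molybdenum. The phantom therefore cannot give an exact concentration in tissue. To misplace the peak, absorption per particle would have to change enough between scans to reverse their order. Some shift is possible, but it would matter little for treatment, because heating depends on the same absorption that generates the signal.

The handling steps mostly affect the background. Anaesthetic, carrier gas and water-bath temperature alter perfusion and haemoglobin oxygenation, but are repeated at each session. Depilatory cream can irritate skin, and coupling gel and membrane can trap bubbles or compress the tumour, though none should reach the particles inside it. Imaging pulses at normal exposure are unlikely to bleach them much. These effects would mainly add scatter, and would hardly produce the same smooth rise and fall in five mice. Tumour growth over three days would more likely cause a steady drift. Each mouse's pre-dose scan accounts for its starting blood signal, and a peak at a day is ordinary for circulating nanoparticles.

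The reasonable conclusion is that the particles accumulate in the tumour and that about 24 hours after injection is the best sampled time for laser treatment, using the same dose and similar tumours. The true maximum lies somewhere between 12 and 48 hours. Imaging at or near the treatment wavelength makes the inference most direct. Laser power should still be set from tumour temperature, and fading by 72 hours does not establish clearance from the body.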